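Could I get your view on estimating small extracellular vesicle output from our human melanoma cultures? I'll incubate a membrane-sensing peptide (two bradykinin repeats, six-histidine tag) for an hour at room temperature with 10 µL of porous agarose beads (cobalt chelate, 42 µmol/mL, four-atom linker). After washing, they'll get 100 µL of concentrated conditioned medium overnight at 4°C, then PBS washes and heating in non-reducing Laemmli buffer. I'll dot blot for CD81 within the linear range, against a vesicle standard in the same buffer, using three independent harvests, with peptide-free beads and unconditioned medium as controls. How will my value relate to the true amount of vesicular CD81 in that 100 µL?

The blot measures CD81 recovered from the beads, whereas the standard is applied without a capture step. The two correspond to the input only if capture is nearly complete.

Cobalt agarose was developed for soluble proteins a few nanometres across, and its capacity relies on their diffusing throughout the bead. The peptide does this readily, but vesicles of roughly 50–150 nm are largely excluded or severely hindered. For a bead roughly 100 µm wide, an accessible shell 0.1–1 µm deep holds only about 0.6–6% of the sites. Most of the nominal 420 nmol of chelate is therefore irrelevant to capture.

The exterior, roughly a few square centimetres, could still hold around ten billion vesicles if binding were efficient. However, a four-atom linker extends only about half a nanometre, and the peptide adds just a few more. That suffices for catching a flexible histidine tag, but this peptide must reach lipid past the vesicle's proteins and glycans, from an uneven surface, at enough points to survive washing. Overnight incubation cannot fix inadequate reach. Neither control reveals this loss, since both measure background.

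The value will most likely substantially underestimate vesicular CD81, possibly lying near background, even with a linear blot and consistent harvests. The size of the shortfall requires measurement, by comparing equivalent fractions of input, unbound medium, washes and eluate, and by passing a known vesicle spike through the procedure. A long-spacer resin, or PEG-spaced peptide on nonporous beads, should improve capture, with recovery established before output is reported.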